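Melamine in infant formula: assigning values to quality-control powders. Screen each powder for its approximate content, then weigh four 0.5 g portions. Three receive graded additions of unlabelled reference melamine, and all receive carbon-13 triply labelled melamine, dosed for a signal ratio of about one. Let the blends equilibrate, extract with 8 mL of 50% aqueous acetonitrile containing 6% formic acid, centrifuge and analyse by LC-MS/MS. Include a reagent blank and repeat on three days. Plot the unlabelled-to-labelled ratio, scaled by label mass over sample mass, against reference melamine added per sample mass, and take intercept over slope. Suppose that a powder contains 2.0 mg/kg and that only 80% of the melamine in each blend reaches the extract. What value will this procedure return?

If this gave you a wrong value despite clean blanks, straight lines and agreement across days, I would look at equilibration. Native melamine trapped in the powder, perhaps as melamine cyanurate, could extract less well than either spike, and none of those checks would show it. Recovering 80% of the native compound but all of the spikes would give 1.6 mg/kg. That is unlikely here, because you equilibrate the blends, melamine at this level is readily soluble, and 6% formic acid favours dissociation of the cyanurate complex. Your 80% also applies to all the melamine in each blend.

Matrix suppression or detector nonlinearity could matter if the ratios differed widely between blends. However, you keep them near one, and the carbon-13 analogue coelutes with melamine, so any residual bias should be very small.

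The loss therefore multiplies both signals by 0.8 and cancels. Your scaled ratio equals a constant times the sum of native and added melamine per sample mass, and dividing intercept by slope removes that constant. The procedure will return 2.0 mg/kg, within measurement uncertainty, and you should apply no recovery correction.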